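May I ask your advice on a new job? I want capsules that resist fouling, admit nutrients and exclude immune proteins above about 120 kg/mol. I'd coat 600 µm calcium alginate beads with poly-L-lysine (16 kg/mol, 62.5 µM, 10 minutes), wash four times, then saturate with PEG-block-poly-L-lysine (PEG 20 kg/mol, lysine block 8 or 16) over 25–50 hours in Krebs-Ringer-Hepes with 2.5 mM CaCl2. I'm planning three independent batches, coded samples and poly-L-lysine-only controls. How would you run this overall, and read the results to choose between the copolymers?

Poly-L-lysine coating was developed on calcium alginate and relies on an intact, negatively charged gel. These beads fit, and 2.5 mM calcium helps preserve them during the soak. The first layer should set the pore size, with the copolymer anchoring to remaining charges.

Prolonged coating could tighten or displace that membrane. However, bulky PEG hinders penetration, and poly-L-lysine bound at many points exchanges slowly. Excluding small nutrients would require drastic tightening, which is unlikely. A modest cutoff shift is plausible, and would be captured by measuring finished capsules.

The plan can proceed, with controls soaked equally long in buffer. Follow labelled copolymer uptake to a plateau over 25–50 hours, then check retention after washing, swelling and breakage. Measure fouling with fluorescent serum proteins, and entry of glucose, albumin and IgG. Proteins should define the cutoff because dextrans are larger at equal mass. Require intact capsules that admit glucose rapidly and exclude IgG, then choose the copolymer with the lowest lasting fouling relative to controls. The shorter lysine block should give denser PEG and less exposed positive charge, making it the provisional favourite. The longer block wins if its stronger anchoring gives better protection after extended washing.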